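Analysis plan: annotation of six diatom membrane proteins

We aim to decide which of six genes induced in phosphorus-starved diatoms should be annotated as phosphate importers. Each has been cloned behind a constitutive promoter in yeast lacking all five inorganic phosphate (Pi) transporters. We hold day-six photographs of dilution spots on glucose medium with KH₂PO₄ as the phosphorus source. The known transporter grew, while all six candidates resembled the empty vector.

No gene will be classed as inactive from these photographs. Growth on Pi alone requires a candidate to supply the cell's whole phosphorus demand, which a weak importer may be unable to do.

We will repeat the assay at 0, 0.1, 1 and 10 mM Pi, each with and without 1 mM glycerol-3-phosphate (G3P). This organic source sustains basal growth, allowing a small contribution to show. Precultures will also contain 1 mM G3P, and cells will be washed and starved of phosphorus for four hours before spotting. Supplemented plates will be read around day three, and the others through day six.

Each candidate will be compared with the empty vector on its own plate. Rescue on Pi alone will count as strong evidence. An advantage requiring both G3P and Pi will suggest weak activity. An equal advantage at zero Pi will not count as transport.

Because the supplement's benefit rests on few proteins, positives will be checked by liquid growth and phosphorus per dry mass. Proof will require radiolabeled uptake, and native function will require experiments in the diatom.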